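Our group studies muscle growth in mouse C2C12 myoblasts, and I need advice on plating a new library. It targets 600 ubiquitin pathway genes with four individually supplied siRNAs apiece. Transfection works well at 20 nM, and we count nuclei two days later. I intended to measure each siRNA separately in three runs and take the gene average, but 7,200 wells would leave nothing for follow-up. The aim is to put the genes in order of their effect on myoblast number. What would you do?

I would pool the four siRNAs for each gene and screen twice, which takes 1,200 wells plus controls. You need only a gene order, and a pool can deliver that as reproducibly as the mean of four separate wells. Your third run would mostly remeasure the same errors, since each sequence silences the same unintended transcripts whenever you use it.

1. Prepare the pools with equal amounts of each siRNA. The final concentration should be 20 nM altogether, or 5 nM per sequence.
2. Check the format in your myoblasts. The case for pooling rests on one human cell line and one product, and some other work favors singles. Test a subset of genes pooled and separately, twice each. Score the same genes with another manufacturer's siRNAs and average those as a reference. Correlate each format with the reference, then resample genes with replacement to get an interval for the difference. Both correlations will probably be low. Continue with pools unless singles are clearly ahead.
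3. Screen the full library in two independent transfections, with negative and positive controls on every plate. Compare the runs to catch failed plates. If they match well, further repeats offer little.
4. Transform the counts as y = log2(count + 1). Within each plate, find the median and median absolute deviation (MAD) of y across library wells, and compute z = (y − median)/(1.4826 × MAD). This requires most genes on a plate to have little effect, so scatter related genes, such as proteasome subunits, among plates.
5. Take the mean of each gene's two z values and sort. The most negative scores mark the greatest loss of cells.
6. Put the remaining budget into different siRNAs, working down from the strongest candidates. Give these their own wells so that you can see whether several sequences produce the effect. Matching duplicates of a pool do not establish that its intended gene is responsible.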